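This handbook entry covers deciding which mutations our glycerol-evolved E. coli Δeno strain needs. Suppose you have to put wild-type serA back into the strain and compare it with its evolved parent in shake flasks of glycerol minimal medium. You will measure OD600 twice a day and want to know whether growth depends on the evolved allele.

Growth curves reflect the starter culture too. Revertants raised on glycerol plus succinate can grow through new serA mutations, probably because glycerol enriches suppressors beforehand, so a necessary allele looks dispensable.

1. Raise independent starters of both strains on xylose plus succinate, since washing glycerol away afterward is insufficient.
2. Wash, transfer to glycerol and watch each flask, because averages conceal escape. Expect flat revertants for at least five days.
3. Sequence all of serA from growing revertants, as changes can lie elsewhere in the gene.

Call the allele necessary when the parent grows and viable revertants do not.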